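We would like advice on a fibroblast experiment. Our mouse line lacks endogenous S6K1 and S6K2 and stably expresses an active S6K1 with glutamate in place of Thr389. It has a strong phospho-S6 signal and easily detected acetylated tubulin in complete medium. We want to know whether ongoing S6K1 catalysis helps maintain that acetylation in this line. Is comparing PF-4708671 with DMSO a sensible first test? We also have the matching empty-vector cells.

Yes, go ahead with the standard inhibitor comparison. The usual concern with PF-4708671 arises with wild-type S6K1, which accumulates phosphate at Thr389 while inhibited. That may deplete a dephosphorylated form thought to support acetylation, so a decrease need not reflect lost catalysis. Your cells' only S6K1 has glutamate at that position. The drug cannot increase phosphorylation there, and there is no dephosphorylated Thr389 pool to lose.

1. Seed the expressing and empty-vector lines at equal density, and keep both in complete medium throughout.
2. Treat for about three hours over a range of doses that includes 10 µM. Add a time course at 10 µM, with the same final DMSO concentration in all dishes and a vehicle sample at each harvest.
3. Blot phospho-S6 and total S6 to establish inhibition, and total S6K1 to confirm steady expression. A phospho-Thr389 blot would add nothing here.
4. Measure acetylated tubulin and total α-tubulin in those lysates, keeping exposures within the linear range.
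5. Divide the acetylated signal by the total signal, then divide by the corresponding DMSO ratio for that line. Repeat with independent cultures and report the fold change with its uncertainty.
6. Compare the two lines. A similar response in empty-vector cells points to a target other than S6K1.

If acetylation falls along with phospho-S6 only in the expressing line, take that as support for a contribution from catalysis. A kinase-dead version of the same construct would provide the customary confirmation. If phospho-S6 is well suppressed and acetylation holds steady, ongoing catalysis is probably unnecessary over the period tested. State either conclusion for this engineered line, which is the system your question concerns.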